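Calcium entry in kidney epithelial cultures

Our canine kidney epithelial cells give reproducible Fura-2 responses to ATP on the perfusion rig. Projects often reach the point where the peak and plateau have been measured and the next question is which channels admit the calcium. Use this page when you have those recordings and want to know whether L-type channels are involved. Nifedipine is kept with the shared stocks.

Do not begin by preincubating coverslips on the bench. In some non-excitable cells, as little as 1 µM nifedipine raises cytosolic Ca²⁺ unaided. This can resemble block by lifting the baseline or depleting stores, and a continuing climb can conceal real block. The evidence covers few cell types, so find out how yours behave.

1. Look for voltage-dependent entry. Perfuse saline containing about 50 mM KCl, with NaCl reduced to match, then give ATP to show that the cells are responsive. Weaker potassium solutions may depolarise too little. If only ATP works, L-type involvement is improbable, and you can skip to step 7.

2. Image the complete arrival of the blocker. On a new coverslip, collect two minutes in plain saline and continue without a gap through five to ten minutes of 1 µM nifedipine. Repeat with vehicle. This step matters most, because an early transient may be invisible later.

3. Limit light during these runs. Wrap the reservoir in foil and acquire short exposure pairs every 5–10 seconds, since ultraviolet light breaks the drug down.

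4. Quantify each cell's change. Use ΔR = R − R₀, with R the background-corrected 340/380 ratio and R₀ its average before the drug. A true increase exceeds vehicle and baseline scatter, with brightening at 340 nm and dimming at 380 nm.

5. Abandon nifedipine if it raises Ca²⁺. Subtraction cannot correct for disturbed stores or signalling. Use depolarisation and a blocker from another chemical class, putting it through step 2 as well. Nickel is too unselective to settle the matter.

6. After a flat wash-in, apply ATP with the blocker still present. Compare peaks and plateaus with vehicle from the same day. Treat each coverslip as one replicate, because its cells share a bath.

7. Draw your conclusion. Credit L-type channels only if potassium evokes entry and a blocker that leaves resting Ca²⁺ unchanged suppresses both that entry and the ATP response. In other cases, use Ca²⁺ withdrawal and add-back to investigate store-operated and TRP channels.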